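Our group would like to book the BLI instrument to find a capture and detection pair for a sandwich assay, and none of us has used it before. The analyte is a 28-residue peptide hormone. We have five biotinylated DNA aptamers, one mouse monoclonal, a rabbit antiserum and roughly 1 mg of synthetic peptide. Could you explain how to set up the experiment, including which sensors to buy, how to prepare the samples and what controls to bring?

I would capture with each aptamer on streptavidin sensors, add peptide, then detect with the monoclonal. Your roughly 3 kDa peptide will give little signal, but antibody binding on top should be obvious. Assuming an Octet, buy one tray of SA sensors and black flat-bottom polypropylene plates, and book a day including training.

Prepare the samples as follows:

- Use the aptamers' selection buffer throughout, including its magnesium, with 0.1% BSA and 0.02% Tween 20. Allow 200 µl per well.
- Fold aptamers before adding BSA, with five minutes at 95 °C and their usual cooling step.
- Aliquot the peptide into low-binding tubes. One milligram is ample.
- Purify the rabbit IgG on protein A, because whole serum gives high background.

Soak the sensors for at least ten minutes, then run at 25 to 30 °C and 1,000 rpm:

- Record a 60-second baseline and load 50 nM aptamer for two to five minutes.
- Block with 10 µg/ml biocytin for one minute, so biotinylated detectors cannot bind the sensor, then take another baseline.
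- Bind 500 nM peptide for five minutes.
- Move straight into detector for five minutes, then buffer for five. Start with 100 nM monoclonal, 100 µg/ml rabbit IgG or 500 nM second aptamer, using fresh sensors for each pair.

The essential control is every pair without peptide. Also bring a scrambled biotinylated aptamer, a mouse isotype control and normal rabbit IgG, and run a loaded sensor in buffer to subtract drift. A real pair gives a detector response that increases with peptide concentration.

If the peptide falls off quickly, premix it with the detector and compare against each alone. If nothing pairs, try capturing with the monoclonal on anti-mouse Fc sensors, or the rabbit IgG on protein A sensors, since even a polyclonal can leave part of a short peptide free for an aptamer. Twenty-eight residues can hold two epitopes, but the binders may still crowd each other, so a competitive assay is a sensible fallback. Confirm any winner in your final format and sample matrix, where only one partner should carry biotin.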